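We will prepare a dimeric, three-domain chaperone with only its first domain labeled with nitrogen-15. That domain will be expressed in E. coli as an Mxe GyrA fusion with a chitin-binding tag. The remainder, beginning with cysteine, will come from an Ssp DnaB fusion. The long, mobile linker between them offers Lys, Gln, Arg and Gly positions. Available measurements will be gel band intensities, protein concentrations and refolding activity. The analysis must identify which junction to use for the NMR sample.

A quick ranking from cleavage tables could wrongly accept Lys, Arg or Gln and wrongly reject Gly. The first three often lose about half their fusion inside cells, while Gly can supply tens of milligrams of fragment per liter. Because this is known from one large protein and findings vary among laboratories, we will check our constructs without isotope.

1. We will clone several sites, including Gly where tolerated, and pair each substitution with its native residue. Surrounding sequence may govern early cleavage, so Gly will not be assumed to fix a leaky site.

2. After expression for 6 hours at 25 °C, we will estimate the intact fraction as fusion divided by fusion plus free intein, correcting band intensities for molecular mass. We will also examine the Ssp DnaB partner, whose losses range from none to all depending on site. If the Mxe GyrA fusion leaks, we will move the junction or try 18 °C. Cooling appears to lower expression along with cleavage, so we will compare intact fusion per liter.

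3. Fusions will be bound to chitin without thiols, then cleaved with 200 mM MESNA in 500 mM HEPES, pH 7.4, for over 12 hours at room temperature. If much uncleaved fusion stays on the beads, we will try another residue.

4. Ligations will use that buffer, with concentrations matched across candidates at 0.6–1.5 mM thioester and 0.2–0.3 mM partner. Limited evidence suggests Gly ligates severalfold better than Gln, which the paired constructs will test. Even with Gly, we will budget for only about a third joining.

5. If ligation remains poor, we will use in vitro trans-splicing with split Npu DnaE, provided both fusions are soluble. About 0.1 mM of each gives roughly three-quarters conversion but changes seven linker residues.

6. Every product will be assayed for refolding activity. Isotope will go to the junction yielding the most active, ligated chaperone per liter.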